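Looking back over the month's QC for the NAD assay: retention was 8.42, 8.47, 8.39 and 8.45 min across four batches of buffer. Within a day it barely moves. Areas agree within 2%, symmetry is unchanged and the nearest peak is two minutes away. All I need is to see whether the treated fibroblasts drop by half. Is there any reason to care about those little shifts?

No, those shifts are nothing to worry about. The whole range is 0.08 min, or about 1% of the retention time, which is normal for separately prepared buffers. Tiny differences in pH or organic content will do that, and it fits with retention holding steady within a day. With areas agreeing within 2% and the nearest peak two minutes away, you'll see a halving easily.

Keep making the buffer as you do, run a standard with each batch, and set the integration window to about 0.2 min either side of it. I'd only investigate if retention began moving steadily in one direction, or if peak shape or QC areas changed too.

Your effort is better spent on the samples, which will vary much more than the HPLC does. Use at least three independent experiments, harvest treated and control cells together at similar confluence, and quench them quickly on ice with the same extraction timing. Normalize to cell number or protein, since a treatment that leaves half as many cells would otherwise look just like the drop you're after. Run both groups interleaved on the same buffer batch, and check that your standard curve extends comfortably below half the control level.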